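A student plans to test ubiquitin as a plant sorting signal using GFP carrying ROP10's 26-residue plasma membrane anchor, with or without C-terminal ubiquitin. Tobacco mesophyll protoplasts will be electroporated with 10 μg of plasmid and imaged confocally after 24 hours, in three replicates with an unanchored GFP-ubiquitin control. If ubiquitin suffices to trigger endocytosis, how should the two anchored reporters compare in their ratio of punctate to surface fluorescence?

I'll start with what each reporter should do. The ROP10 anchor holds GFP on the cytosolic face of the plasma membrane, so the version without ubiquitin should outline the cell. Adding ubiquitin puts a potential sorting signal on the side where endocytic adaptors can reach it. If that signal suffices, some fluorescence should move from the outline into endosomes.

I wonder whether removing the wall could distort this, since protoplasts are osmotically stressed and busy rebuilding their surface. To erase the comparison, though, the preparation would have to either shut down endocytosis or internalize the anchor so quickly that ubiquitin added nothing. Tobacco protoplasts endocytose actively while keeping plasma membrane proteins at the surface, and both reporters experience the same conditions. I'd expect the absolute rates to differ from those in a leaf, but the direction of the difference to hold.

Could the cell simply remove the ubiquitin? Deubiquitinating enzymes cut after its last glycine, and here GFP and the anchor lie upstream, so that cleavage would not separate the signal from the reporter. If the terminal glycines are retained, the fusion could instead be conjugated to other proteins or collect in spots unrelated to endocytosis. That would have to produce many puncta to mislead me, and the unanchored GFP-ubiquitin control should reveal it. I expect that control to be mostly diffuse in the cytosol and nucleus.

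So if ubiquitin suffices, I expect the anchored GFP-ubiquitin to have a clearly higher ratio of punctate to surface fluorescence than anchored GFP alone. It should show mobile endosomal puncta, probably with some rim remaining because synthesis continues at 24 hours, while the reporter without ubiquitin should give a smooth rim and few puncta.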